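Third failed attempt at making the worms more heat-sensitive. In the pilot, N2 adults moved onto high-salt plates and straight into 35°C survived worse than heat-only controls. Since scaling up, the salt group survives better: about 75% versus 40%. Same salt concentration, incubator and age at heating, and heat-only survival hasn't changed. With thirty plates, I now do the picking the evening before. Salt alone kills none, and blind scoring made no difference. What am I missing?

Picking the evening before is the likely culprit, assuming the worms go straight onto salt. In the pilot, they met salt and heat together. Now they have a night to adapt, accumulating glycerol and inducing stress defences that can also protect against heat. That would explain why the salt group changed while the controls didn't.

Test this with one synchronised batch, all picked the evening before and transferred again immediately before heating:

- Move worms from normal plates to normal plates for the heat-only baseline.
- Move worms from normal plates to salt to recreate the pilot.
- Move worms from salt to salt to recreate the current protocol.
- Move worms from salt to normal plates to see whether protection persists without salt during heating.

Use three plates of about 30 worms per group, plus unheated salt controls. Keep your usual heating time and score blind after the same recovery period. If timing is the cause, acute salt should give less than 40% survival and continuous salt about 75%.

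If acute salt no longer sensitises, check the plates and the heating. Stacks warm slowly and unevenly, so salt plates grouped in the middle could get a milder shock. Spread them in one layer, intermix the conditions and put a temperature probe in a dummy plate. Match agar volume and plate age to the pilot as well, because drying raises the effective salt concentration.

To keep thirty plates manageable, carry on picking the evening before, but onto ordinary seeded NGM. On the day, transfer in staggered batches of five or six plates, with controls in each and a short, fixed interval before heating. Time each batch separately. Washing worms across is faster, but the buffer dilutes the salt where they land, so use a minimal drop and treat controls identically.

Keep the three runs you have, labelled as overnight salt pretreatment. They may well be a reproducible cross-protection result.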